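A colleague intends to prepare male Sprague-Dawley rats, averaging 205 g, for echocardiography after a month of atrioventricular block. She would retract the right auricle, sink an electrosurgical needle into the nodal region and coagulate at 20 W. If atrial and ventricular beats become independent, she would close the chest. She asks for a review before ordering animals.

The insertion is the step to replace. At that power, needles often become stuck in these rats' hearts and cause deadly bleeding, and durable block is achievable from the surface.

She should round and polish a 0.8 mm iron wire, secure it to the monopolar pencil and rest it between the aortic root and the nearby fat pad. It must neither pierce muscle nor touch the aorta. She should coagulate at 20 W for 5 seconds and monitor the rat closely for two hours.

"How much can I count on that," she asks, "and what if it doesn't take?"

Most rats of this kind remain blocked at four weeks, but about a tenth still die, and stability beyond that is uncertain. Results are not uniform across labs, some of which manage well with needles. If conduction persists after a minute, repeat once only. Don't move up to a 2.0 mm tip, which usually contacts the aorta and causes a fatal bleed. Run a small approved pilot, scoring first-hour bleeding deaths and four-week block among all operated rats. Order the full cohort if both are satisfactory, and rework the tip or power if not.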